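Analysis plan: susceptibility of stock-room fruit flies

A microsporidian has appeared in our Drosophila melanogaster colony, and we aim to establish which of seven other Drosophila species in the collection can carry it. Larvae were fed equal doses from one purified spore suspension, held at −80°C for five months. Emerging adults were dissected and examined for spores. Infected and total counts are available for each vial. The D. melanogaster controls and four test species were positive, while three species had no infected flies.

The four positive species will be accepted as hosts. The other three will remain unclassified until they have been exposed to unfrozen spores on the day of purification. Stored spores may still infect a permissive host after losing the ability to infect a marginal one, so the D. melanogaster result cannot validate these zeros.

Each of three rounds will use a new preparation from live flies, shared at equal doses among two strains per species and the permissive control. We will include a higher dose, spore-free vials and a later examination of negative groups. Spore age and storage history will accompany every count.

Fresh and frozen results will be analysed separately. Species infected only by fresh spores will be classed as weakly susceptible. Persistent zeros will be reported as no infection detected, with an approximate 95% upper bound of 3/n for n flies given that inoculum.

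This precaution comes from limited evidence in nematodes and may not apply to flies. We will check it by testing one preparation before and after five months of storage, at the same dose, on our least susceptible confirmed host strain.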